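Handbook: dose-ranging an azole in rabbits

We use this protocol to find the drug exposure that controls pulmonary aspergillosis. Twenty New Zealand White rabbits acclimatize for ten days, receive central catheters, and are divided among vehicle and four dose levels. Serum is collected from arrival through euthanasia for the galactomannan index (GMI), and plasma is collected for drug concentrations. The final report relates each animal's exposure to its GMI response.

1. Assay the first sera during acclimatization, and read them before surgery. Some uninfected rabbits have persistently high GMI and will resemble treatment failures. If their tubes wait in the freezer, you find out too late to replace them.
2. Fix the eligibility cutoff beforehand, starting at 0.5 and checking it against uninfected stock. Rebleed positives and replace those that stay positive. Baseline subtraction is unreliable because high background masks change.
3. Arrange reserves. If a fraction p fails, expect to screen 20/(1 − p), or 25 if a fifth fail. Prevalence is poorly known and could be zero here, so test one batch before ordering many extras.
4. Retest within a day before inoculation, and randomize only with results in hand. New positives warrant testing feed, bedding, fluids, and antibiotics as possible sources.
5. Collect serum before dosing, every one to two days, and at euthanasia. Batch and blind these tubes, since positivity first appearing after inoculation never justifies exclusion.
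6. If a baseline-positive rabbit gets dosed, drop its GMI data blind to treatment, keep its still-valid drug concentrations, and report exclusions by group.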